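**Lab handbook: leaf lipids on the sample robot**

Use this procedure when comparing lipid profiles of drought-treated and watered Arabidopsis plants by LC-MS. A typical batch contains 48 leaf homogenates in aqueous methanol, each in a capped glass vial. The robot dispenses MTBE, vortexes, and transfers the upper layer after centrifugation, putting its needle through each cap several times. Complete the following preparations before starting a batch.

1. Cap extraction vials with PTFE discs that have no backing. This step matters most. Multiple needle entries rupture the lining of PTFE/silicone septa, so MTBE washes out polysiloxanes that can weaken lipid signals. Unbacked discs typically leave around one percent of that background or less.

2. Mount the conical side-port needle (point style 5). Blunt needles can carve out disc fragments that block the syringe or fall into samples.

3. Add labeled internal standards before extraction, so that they undergo the same handling as the leaf lipids.

4. Set the tray to about 4°C and start promptly, because solvent can escape through holes that never close. Move extracts to fresh vials for storage.

5. Take blanks through the entire program, since unpierced septa reveal nothing. Look for peaks repeating every 74.019 Da. Compare closures whenever supplies change, as the improvement is not guaranteed for every product.

6. Check for particles and leaks, and weigh pierced vials before and after the longest wait to confirm that evaporation is acceptable.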